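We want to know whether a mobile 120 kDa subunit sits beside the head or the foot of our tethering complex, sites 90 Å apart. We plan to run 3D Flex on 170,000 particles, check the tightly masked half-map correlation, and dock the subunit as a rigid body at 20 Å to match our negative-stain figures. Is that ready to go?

Both half-maps will rely on one deformation model, and a common input can make two results agree in their errors. In 3D Flex, spurious high-resolution correlation, probably overfitted background noise, can lie unnoticed behind a clean masked curve. Anyone building atomic detail would need the unmasked curve and a conventional focused map to fall back on.

To mislead you, however, those fine features would have to enter your answer. Working at 20 Å discards them, and a whole subunit at sites 90 Å apart is easily distinguished with what remains. Coarse placement is a use that even an affected map retains. Run it as planned, dock the subunit, and report which site it occupies.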